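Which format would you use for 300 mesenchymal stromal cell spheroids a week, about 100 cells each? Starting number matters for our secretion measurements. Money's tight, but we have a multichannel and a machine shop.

I'd use 96-well U-bottom plates, seeding 100 µL at 1,000 cells/mL with your multichannel. Four plates cover the week, and each spheroid has its own supernatant. Coat untreated plates with poly-HEMA to save money, remix the reservoir often, and spin at 200 g for three minutes.

Random sampling alone gives about 10% variation at 100 cells, so photograph the wells before aggregation to check starting numbers. Test assay sensitivity early, since you may need smaller volumes or several spheroids transferred into one well.

If pooled secretion is enough, have the shop make a pin stamp for 2% agarose microwells. Loading is less even per spheroid, but they cost very little and give much more concentrated supernatant. Removing even a polished stamp can leave rough walls that trap cells, so image several microwells per batch from rim to bottom after settling, and subtract stranded cells from the number delivered.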